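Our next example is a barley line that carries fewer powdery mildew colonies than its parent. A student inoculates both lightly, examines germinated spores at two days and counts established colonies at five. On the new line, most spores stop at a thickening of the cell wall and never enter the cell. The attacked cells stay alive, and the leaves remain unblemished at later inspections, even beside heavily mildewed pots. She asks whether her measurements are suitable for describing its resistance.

She should keep her light inoculation and early scoring. You would need a heavy dose and a later count per leaf area if the plant responded with delayed necrosis, since a few scattered spores might not provoke that response before you harvested. But look at where this fungus stops: at the wall of a cell that survives. That is penetration resistance, and well-spaced spores let you see it clearly. Have her divide successful entries by attempted entries for each plant, compare the lines, and confirm with a fresh inoculation.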